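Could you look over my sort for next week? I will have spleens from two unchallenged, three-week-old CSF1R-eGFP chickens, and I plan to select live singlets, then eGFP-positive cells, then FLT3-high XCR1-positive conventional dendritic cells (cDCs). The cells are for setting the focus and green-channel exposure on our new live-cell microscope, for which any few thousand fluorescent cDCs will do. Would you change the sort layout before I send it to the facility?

Your layout suits the job. Starting from eGFP causes trouble when someone wants a total count or a representative sample of splenic cDCs from these birds, because some cDCs show little or no fluorescence and never reach the later gates. You need only a few thousand green ones to set up a microscope. The cells you leave behind would be of no use for that, and your FLT3 and XCR1 gates will establish the identity of those you keep.

Here is how I would run it.

1. Stain for FLT3 and XCR1 for 30 minutes on ice, and prepare fluorescence-minus-one controls to confirm the gates.
2. Remove doublets and dead cells. This matters especially if you detect XCR1 with labelled XCL1, which can bind dead cells that lack the receptor.
3. Take the eGFP-positive cells, followed by the FLT3-high XCR1-positive cluster. Keep the FLT3 boundary high, as some macrophage-like cells stain weakly.
4. Label the collection tube "eGFP-positive cDCs".

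Send the layout to the facility as it stands.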